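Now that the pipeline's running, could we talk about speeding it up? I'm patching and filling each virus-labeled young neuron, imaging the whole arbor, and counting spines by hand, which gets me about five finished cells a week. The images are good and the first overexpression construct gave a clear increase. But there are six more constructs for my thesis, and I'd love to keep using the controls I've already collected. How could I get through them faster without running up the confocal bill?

The biggest saving is to stop patching for spine counts, since the viral label, boosted with antibody, will usually show spines well.

1. Perfuse, cut 80 to 100 µm sections and immunostain the reporter, which gives you many cells per animal. Confirm that this reproduces your first construct's effect as a ratio to control, which should transfer better than the absolute difference. Keep filling as the fallback for dim constructs, with their own filled controls.
2. Image two or three 30 µm segments per cell in a fixed dendritic region, with about 70 nm pixels and 0.2 to 0.3 µm steps. Tightly cropped stacks take minutes. Subsample your existing arbors first to check, for free, that the effect survives.
3. Find cells on a widefield microscope before your booking, and save whole arbors for hits.
4. Count blind with a semiautomated tool such as NeuronStudio, checked against your hand counts.
5. Start with six to eight cells from each of about five animals per group, refining that from your variance. Extra animals help more than extra cells.

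Unfortunately, the old controls can't be your comparison group, because a change in labeling, virus batch or cohort could masquerade as an effect. In young dentate granule cells, even bright slice fills can give little more than half the perfused density, possibly because new spines retract, so an inactive construct could look like a hit against your old controls. Your first perfused controls will show whether your cells have a similar gap. The old ones still serve for the first result and for initial power calculations. To keep new controls cheap, run two cohorts of three constructs, each sharing one somewhat larger concurrent control group, and compare animal means with Dunnett's test.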